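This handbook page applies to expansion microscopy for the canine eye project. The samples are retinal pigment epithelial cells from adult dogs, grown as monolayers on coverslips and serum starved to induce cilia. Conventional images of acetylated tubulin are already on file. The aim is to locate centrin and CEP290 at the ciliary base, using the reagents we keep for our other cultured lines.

Day-long fixation is useful when dog photoreceptor outer segments must survive expansion. These monolayers have no outer segments, so proceed normally.

1. Keep the usual brief preparation for cultured cells, because their tolerance of prolonged fixation cannot be assumed.
2. Anchor, gel, denature and stain as for other coverslips, so that results remain comparable.
3. Divide the expanded gel's diameter by its original diameter, because distances need a measured scale.
4. Inspect tubulin before mapping the other proteins, since it directly shows whether the structure of interest has survived.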